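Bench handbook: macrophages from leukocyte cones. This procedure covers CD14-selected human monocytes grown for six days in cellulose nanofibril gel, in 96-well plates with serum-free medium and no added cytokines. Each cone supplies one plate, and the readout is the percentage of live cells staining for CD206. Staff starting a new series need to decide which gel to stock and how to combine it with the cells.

Stock phosphorylated gel at 0.5% (w/v), and dilute it as little as possible.

1. Confirm phosphate on the specification. "Anionic" generally means carboxylate, which gives around half the positive fraction at comparable stiffness, and sulfate gives fewer still.
2. Combine 950 µL of sterile gel with 50 µL of 10× PBS. Concentrated buffer supplies salts in very little water.
3. Stir in 50 µL of monocytes at 21 times the final density, so that the gel keeps its body.
4. Qualify every lot against unstimulated and M-CSF/IL-4 wells, because experience covers only one phosphorylated material.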